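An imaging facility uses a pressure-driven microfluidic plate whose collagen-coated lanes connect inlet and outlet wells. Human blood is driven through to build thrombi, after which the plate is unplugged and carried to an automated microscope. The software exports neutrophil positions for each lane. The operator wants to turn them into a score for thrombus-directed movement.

Each step reflects wandering plus any guidance present at that moment. Guidance is thought to come from attractant shed by growing thrombi and swept downstream. Mean cos θ, with θ measured from upstream, should thus be positive for guided crawlers and near zero otherwise.

Unplugging ends flow and platelet delivery, so healthy cells slow and the score collapses. Instead, keep the plate pressurized on the microscope at 100 s⁻¹, with enough whole blood for thirty minutes, and score the final twenty. The mechanism remains inferred, but a deliberately stopped lane will test the dependence on flow.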